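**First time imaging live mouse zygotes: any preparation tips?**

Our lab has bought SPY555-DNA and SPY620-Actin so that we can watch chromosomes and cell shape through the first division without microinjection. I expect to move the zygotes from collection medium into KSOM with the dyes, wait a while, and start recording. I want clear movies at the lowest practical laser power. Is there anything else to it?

Try stripping the zona pellucida first. Small as these dyes are, the mix reportedly gives much brighter zygotes after acid Tyrode's treatment, so going straight into dye could leave you needing more light.

Use a quick exposure to acid Tyrode's (Sigma-Aldrich T1788) and rinse in KSOM without delay. Put the zygotes in 500 µl of KSOM with SPY555-DNA diluted 1:1,000 and SPY620-Actin diluted 1:2,000. Leave them for 1.5 hours at 37°C in 5% CO2, preferably without oil, which is said to improve consistency. Then wash into 1:1,500 of each dye in KSOM and overlay with mineral oil.

This gives labeling good enough to follow first mitosis on a light sheet. Whether it beats extra dye or a longer incubation is an open question.

On your first run, process about 10 stripped and 10 intact siblings side by side. Measure both channels minus background at the same stage, with matching settings that saturate neither group, and see how they cleave. If the stripped ones are plainly brighter and divide just as well, make stripping your routine and tune your exposures on them.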